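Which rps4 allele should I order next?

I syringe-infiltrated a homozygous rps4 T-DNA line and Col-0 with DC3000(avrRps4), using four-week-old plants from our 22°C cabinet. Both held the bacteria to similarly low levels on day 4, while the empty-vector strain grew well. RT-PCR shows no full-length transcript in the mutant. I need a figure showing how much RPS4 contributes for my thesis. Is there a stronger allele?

Most people would order another allele or start crossing to a paralog mutant, but even a perfect null can look resistant in your cabinet. At 22°C, Columbia has backup resistance, supplied partly by its accession-specific gene SNC1. That cover can disappear at 24°C, leaving rps4 fully susceptible while Col-0 still resists.

Sow the seed you already have, then raise and infect it at 24°C. Repeat 22°C for comparison, afterward if you only have one cabinet. Put a logger among the rosettes and leave the lighting and humidity alone. Don't jump to 28°C, where wild-type resistance also fails.

Keep both bacterial strains. For each genotype, subtract the mean log10 count with avrRps4 from that with empty vector. The Col-0 value minus the mutant value is the contribution to plot, labeled with accession and temperature. If both remain well protected, go a little warmer before calling the gene redundant.

Experience varies between labs, so treat 24°C as something to verify, and repeat any difference with a fresh sowing.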